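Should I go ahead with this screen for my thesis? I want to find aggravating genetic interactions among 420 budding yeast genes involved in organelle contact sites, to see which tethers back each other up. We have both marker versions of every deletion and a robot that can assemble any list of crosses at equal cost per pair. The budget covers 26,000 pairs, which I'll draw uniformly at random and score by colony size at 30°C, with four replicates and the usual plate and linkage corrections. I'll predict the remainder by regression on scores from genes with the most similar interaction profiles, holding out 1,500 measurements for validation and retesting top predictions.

Your 420 genes make 87,990 pairs, so after the holdout you would train on about 28% of the matrix. Each gene would have roughly 117 measured partners, but any two genes would share only about 32. If a few percent of pairs interact appreciably, those shared partners will typically include about one real interaction per gene. Profile similarity would then rest largely on noise, though labs report mixed results on whether scattered measurements predict worse than a shared panel. Four replicates and the plate and linkage corrections make individual scores trustworthy, but cannot supply the missing overlap.

The biology makes this worse. Two tethers that back each other up may each show very little until both are deleted, so their interaction can be an isolated entry that the rest of the matrix does not predict. Any such pair has a 70% chance of going unmeasured. Your validation could still look respectable, since predicting near zero gives low error on a mostly neutral holdout, and top predictions may retest well because they involve broadly sensitive mutants such as ERMES deletions. You could pass both tests and miss most of the relationships your thesis is about.

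Since the robot charges the same for any list, you can spend the budget more usefully. Crossing 60 query genes against the other 360 and against each other takes 23,370 pairs. That measures every pair among the queries directly and gives all remaining genes profiles over the same 60 informative partners. You would give up most coverage among the other 360, and redundancy among three or more tethers could still stay hidden, but the first is a sensible trade for your question and the second limits any double-mutant screen.

Go ahead with that query design in place of the uniform draw. Choose known and suspected tethers spanning all the contact sites, including those whose single deletions grow normally. Spend the remaining 2,630 crosses on retesting hits and measuring promising pairs outside the query set, and base your backup claims on measured double mutants.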